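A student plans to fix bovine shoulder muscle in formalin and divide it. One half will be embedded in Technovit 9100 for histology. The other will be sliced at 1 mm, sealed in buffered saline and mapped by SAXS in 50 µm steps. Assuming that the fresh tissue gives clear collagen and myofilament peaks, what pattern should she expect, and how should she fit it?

A good answer notes that native spacings are being sought in preserved tissue. Solvents and embedding can shrink or disorder soft structures, so the whole history of the measured piece matters. Technovit 9100 can, for unknown reasons, erase collagen peaks while leaving both muscle peaks at about 1.4 times native q, an outcome that neither toughness nor the response to ethanol alone predicts.

That requires the scanned tissue to have been embedded, however, and here only the histology half enters resin. The beam meets wet, formalin-fixed muscle, whose peaks stay near native.

She should therefore expect both sets and fit them normally. The equatorial peaks take two Gaussians plus background, starting near 0.17 and 0.30 nm⁻¹. Collagen's fifth and sixth meridional orders should give a period of about 64–67 nm.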